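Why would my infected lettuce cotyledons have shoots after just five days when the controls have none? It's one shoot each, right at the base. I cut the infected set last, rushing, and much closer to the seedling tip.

You almost certainly carried over existing meristem by cutting so close to the tip. A single shoot at the base within five days fits growth from the seedling apex or an axillary bud. New adventitious shoots on lettuce usually take two weeks or more, and your controls were cut far enough away to leave the buds behind.

To confirm it, look under a dissecting microscope for a shoot attached to a stub of seedling axis, with little or no callus. You could also cut ten uninfected cotyledons equally close, which should reproduce the effect within a week.

The batch is probably salvageable:

- Trim off each shoot with 1 to 2 mm of the base. These shoots are very unlikely to be uniformly transformed, even if they stay green for a while on selection.
- Put the cotyledons on selective regeneration medium with your antibiotic against Agrobacterium, and watch for callus and shoots over the next two to four weeks.
- Start a backup batch, because trimming also removes the edge that was best infected.

Next time, cut 1 to 2 mm clear of the junction, pool the explants on moist filter paper, and only then divide them between treatments, so any drift in cutting affects both equally.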